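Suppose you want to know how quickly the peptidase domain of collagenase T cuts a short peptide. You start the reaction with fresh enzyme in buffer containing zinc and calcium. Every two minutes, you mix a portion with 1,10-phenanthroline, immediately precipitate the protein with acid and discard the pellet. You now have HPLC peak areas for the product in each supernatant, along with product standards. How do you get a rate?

Seeing phenanthroline beside this enzyme should make you ask whether anyone needs the protein to work again. After a night in that chelator, the domain can lose about half its activity, and neither zinc, calcium nor the pair brings it back. For a restoration experiment, you would choose EDTA, return both metals together and expect a few-fold rise from a baseline above zero. Experience differs between labs, so you would first check recovery on a spare aliquot.

But look at where our protein went. We threw it away. All the product we measured was made before the stop, by enzyme that had never met a chelator. Whether it could have recovered has no bearing on the rate.

So go ahead as usual. Convert peak areas to concentrations with your standards, correct for dilution by the stopping reagents, and plot product against time. Fit a line to the early points, before about a tenth of the substrate is gone. That slope is your initial rate, and dividing it by the enzyme's mass concentration gives the specific activity.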